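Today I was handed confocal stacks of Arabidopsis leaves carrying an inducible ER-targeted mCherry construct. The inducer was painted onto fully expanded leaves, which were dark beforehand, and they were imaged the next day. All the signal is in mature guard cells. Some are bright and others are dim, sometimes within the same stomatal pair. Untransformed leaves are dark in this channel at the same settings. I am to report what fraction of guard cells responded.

An ER-targeted mCherry construct can yield some free mCherry, and that protein can pass through plasmodesmata into cells that never expressed it. This matters when dim cells are connected to bright ones, as in a root tip. There I would look for filled nuclei and cytoplasm in the dim cells, in contrast to ER signal in the source cells, before counting them.

These, however, are mature guard cells, which lack functional plasmodesmata. They were already isolated when the inducer went on, so they could not have picked up the reporter earlier in development. They have not divided since induction either. A dim guard cell therefore made its own mCherry, even if its partner is bright, and any free protein would stay where it was made.

I'll score them in the ordinary way. I'll outline each guard cell, measure its mean intensity, and set the positive threshold from the untransformed leaves. Then I'll divide the number of positive cells, dim ones included, by the total for each leaf. This job needs no second reporter.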